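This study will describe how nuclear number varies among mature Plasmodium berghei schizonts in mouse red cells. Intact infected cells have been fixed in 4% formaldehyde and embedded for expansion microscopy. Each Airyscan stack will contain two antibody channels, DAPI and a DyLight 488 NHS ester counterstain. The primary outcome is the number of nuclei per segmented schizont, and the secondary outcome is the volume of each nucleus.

Both outcomes require boundaries between adjacent nuclei, so the counterstain will be applied at 10 µg/mL in 3% BSA/PBS for 2.5 hours at room temperature. In P. falciparum, including BSA with the dye reveals the host, parasite and nuclear membranes. Protein-free PBS, the natural choice for an amine-reactive reagent, chiefly reveals dense organelles, even in previously blocked gels.

Because the supporting evidence is narrow and transfer to P. berghei cannot be assumed, portions of one gel will first be stained in each diluent. We will proceed only if single slices show clearer cell edges and nuclear rims with BSA. Brightness will not be a criterion, and image records will state the diluent.

Stacks will be sampled every 0.2–0.3 µm. The NHS signal will be subtracted from DAPI to deepen the gaps between nuclei, and the difference image will be thresholded automatically into surfaces. A reviewer will check for merging, splitting and interior erosion. Volumes will be reported as DNA-based and divided by the measured linear expansion factor cubed.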